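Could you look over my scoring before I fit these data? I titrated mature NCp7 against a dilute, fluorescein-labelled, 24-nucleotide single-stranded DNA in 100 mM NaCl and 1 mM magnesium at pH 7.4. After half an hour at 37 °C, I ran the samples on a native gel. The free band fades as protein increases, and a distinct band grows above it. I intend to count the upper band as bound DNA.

Go ahead with that scoring. NCp7 complexes can outrun free DNA when the DNA is a dilute single-stranded circle thousands of nucleotides long, because the protein collapses its bulky coil. Your probe has only 24 nucleotides, so it has no large coil to collapse, and added mass and charge neutralization slow it as usual.

Subtract the background in each lane and calculate the bound fraction as upper signal divided by upper plus free signal. Plot this against protein concentration and fit your binding curve, allowing for protein depletion if the probe concentration approaches the midpoint.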